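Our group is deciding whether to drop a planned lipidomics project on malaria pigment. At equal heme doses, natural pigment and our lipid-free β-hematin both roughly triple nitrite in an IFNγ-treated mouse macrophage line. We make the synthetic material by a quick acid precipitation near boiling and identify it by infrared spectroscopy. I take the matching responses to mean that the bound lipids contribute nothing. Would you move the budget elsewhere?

Hold that decision until you know your crystal size, which infrared cannot reveal. Quick, hot synthesis favors aggregated nanocrystals, giving about threefold enhancement where the same mass of parasite-sized crystals gives twofold. That extra potency could conceal a lipid contribution.

Remake the material with stirring, dropwise acid and unstirred annealing at 70°C. Confirm uniform 0.8–1.0 µm crystals by electron microscopy and narrow diffraction peaks. Then compare it with intact and lipid-stripped natural pigment at matched heme. Sparse evidence suggests that intact pigment can outperform unsized synthetic material, so let this comparison decide the budget.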